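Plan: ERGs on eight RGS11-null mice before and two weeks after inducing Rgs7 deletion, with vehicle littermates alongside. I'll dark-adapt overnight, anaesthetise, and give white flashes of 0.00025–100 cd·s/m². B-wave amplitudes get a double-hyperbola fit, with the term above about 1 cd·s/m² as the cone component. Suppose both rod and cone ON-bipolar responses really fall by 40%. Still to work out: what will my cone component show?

The double hyperbola splits the intensity-response curve into a sensitive term that saturates with dim flashes and a less sensitive term that supplies the further rise with bright ones. Dark-adapted rods still respond above 1 cd·s/m², so the second term could contain some rod-driven signal, even though the first accounts for the rod plateau.

That mixing would mislead me if the pathways changed by different amounts. A purely rod deficit, for example, could then appear as a partial cone deficit. Here, however, both fall by the same fraction. If the second term contains a cone contribution C and a rod contribution R, it goes from C + R to 0.6C + 0.6R, which is 60% of its starting value whatever the mixture. Scaling the whole curve by 0.6 likewise scales both fitted maxima by 0.6 and leaves the half-saturating intensities where they were. Rod intrusion therefore cannot change the predicted percentage.

The second term will probably be noisier than the first because it is estimated on top of the rod plateau, so individual mice will scatter around the mean. Vehicle littermates should stay near their own baselines. My cone component should fall by about 40%, for instance from 200 µV to roughly 120 µV, in step with the rod component and matching the true cone ON-bipolar loss.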